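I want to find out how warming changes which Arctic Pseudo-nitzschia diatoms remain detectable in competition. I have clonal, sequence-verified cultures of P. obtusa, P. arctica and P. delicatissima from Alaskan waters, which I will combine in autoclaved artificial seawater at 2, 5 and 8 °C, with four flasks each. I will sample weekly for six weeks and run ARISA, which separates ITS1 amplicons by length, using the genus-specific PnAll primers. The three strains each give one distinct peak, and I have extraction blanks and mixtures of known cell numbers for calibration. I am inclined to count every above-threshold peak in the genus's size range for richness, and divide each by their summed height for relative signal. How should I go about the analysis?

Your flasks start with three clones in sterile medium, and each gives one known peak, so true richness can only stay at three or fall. Could anything else give a peak in that range? In a field sample I would worry, because primers described as genus-specific may also amplify relatives, and length alone cannot identify an organism. Here the seawater is artificial and autoclaved, and the only diatoms added are sequence-verified, so there is no source of unknown relatives. Your blanks will reveal contamination during extraction, and the known mixtures will show whether combining templates creates extra products.

Peak height also depends on ribosomal copy number and amplification efficiency. That is acceptable for a measure called relative signal, and the mixtures will relate it to cell numbers and show how rare a strain can become before it disappears from the trace.

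Go ahead as you intended, counting above-threshold peaks for richness and dividing each height by their sum. Set the threshold from your blanks and mixtures, and describe missing strains as below detection. Compare temperatures with flasks as replicates and weeks as repeated measures. I am confident that this suits your defined community.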